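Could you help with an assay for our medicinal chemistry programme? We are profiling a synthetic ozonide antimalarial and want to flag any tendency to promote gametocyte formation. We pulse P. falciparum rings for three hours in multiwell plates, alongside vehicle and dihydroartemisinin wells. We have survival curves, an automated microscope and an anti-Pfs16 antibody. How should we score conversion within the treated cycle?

The usual choice is the Pfs16-positive fraction, but it could flag your compound wrongly. In rings given dihydroartemisinin, that fraction can increase with no detectable gain in developing gametocytes, so those wells cannot validate the assay either. Support for this is limited, and whether ozonides do likewise is unknown. Paired readouts will let you check.

1. Pick concentrations that leave most parasites alive.
2. Pulse on day 0, wash, and block multiplication with N-acetylglucosamine.
3. Record each condition's parasitaemia on day 1, ahead of schizont rupture.
4. On day 4, count clearly D-shaped or elongated gametocytes per red cell by Giemsa, omitting round forms. Take a later smear to catch delays.
5. Report gametocytaemia and percentage conversion, which is 100 × day-4 gametocytaemia / day-1 parasitaemia.
6. Image Pfs16 in ML10-arrested samples of the same cultures at about 48 hours after invasion, then compare fold changes over vehicle.

Flag the compound as an inducer only when morphology or an independent reporter supports it. A gexp02 reporter would also help detect parasites that convert and then die.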